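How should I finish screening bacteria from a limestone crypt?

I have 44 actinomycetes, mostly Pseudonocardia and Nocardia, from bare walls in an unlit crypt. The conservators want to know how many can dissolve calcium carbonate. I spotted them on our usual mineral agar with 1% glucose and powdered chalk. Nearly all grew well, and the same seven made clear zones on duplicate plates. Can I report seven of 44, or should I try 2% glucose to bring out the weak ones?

Best answer: Take the glucose out before trying more. Sugar can supply acids that dissolve chalk, but its effect depends on the base medium. In cave Streptomyces it can promote clearing on dilute nutrient agar yet suppress it on minimal agar, enough to hide most dissolvers. The reason for the suppression is unknown. Healthy growth and matching duplicates do not rule it out.

The evidence is narrow and may not extend to your genera, but bare, dark stone is a similarly carbon-poor habitat. You can check as follows.

1. Prepare your primary medium with no added sugar. Per litre, use 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar.
2. Prepare an identical batch with 5 g/l glucose, because a few isolates may need it.
3. If you have room, include 1:100 nutrient agar with 2.5 g/l CaCO₃, with and without 2 g/l glucose. The sugar-free nutrient plate is the first to drop.
4. Spot all 44 isolates on each medium and incubate for four weeks at 28°C beside uninoculated plates. Record growth and clearing separately.
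5. Give the fraction positive on each medium, then the fraction positive on at least one, which is a lower bound. State the nitrogen source, since growth on ammonium salts can itself acidify agar.
6. Within the minimal pair, count isolates that clear only without glucose and those that clear only with it. A larger first group points to suppression in your collection.

For now, treat the other 37 as unresolved. Any that remain negative can be described as showing no detectable dissolution on the named media. Tell the conservators, too, that a halo shows laboratory capacity and does not establish damage to their walls.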